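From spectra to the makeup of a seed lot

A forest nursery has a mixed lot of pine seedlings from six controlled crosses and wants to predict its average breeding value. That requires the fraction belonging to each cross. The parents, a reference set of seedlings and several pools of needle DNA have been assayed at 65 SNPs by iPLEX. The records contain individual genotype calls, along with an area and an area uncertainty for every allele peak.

Model each measured area as true signal plus a small spurious contribution, probably from the baseline. An AA seedling then gives approximately (S, e), whose angle is about e/S radians. Raw proportions thus stray from zero by an amount that varies with reaction strength.

If the reported uncertainty is comparable to e, subtraction removes most of this displacement. Heterozygotes lose similar amounts from two substantial peaks, so their angle hardly changes. Hence define x = area_A − uncertainty_A and y = area_B − uncertainty_B. After rejecting sums below about 3 and zeroing negatives, take p = atan2(y, x)/(π/2).

Residual offsets mean that homozygotes need not reach the endpoints, and centring heterozygotes cannot put them there. However, the three genotype means represent known frequencies of 0, 0.5 and 1. Interpolating between them, with clamping, gives pool frequency f.

Finally, mixing implies f ≈ Σcⱼgⱼ, where gⱼ is cross j's parental mean frequency. Solve across SNPs by nonnegative least squares, weighted by the bracketing clusters' squared Welch t-statistic. The normalised cⱼ give rough weights for the crosses' breeding values.

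This argument does not establish better final accuracy, so check cluster plots and pools of known composition.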